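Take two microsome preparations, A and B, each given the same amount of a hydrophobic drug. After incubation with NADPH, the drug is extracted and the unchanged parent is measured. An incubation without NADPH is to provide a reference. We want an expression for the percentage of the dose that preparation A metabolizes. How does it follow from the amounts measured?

Let D be the dose, L the non-metabolic loss and M the amount metabolized. Assume that NADPH leaves L unchanged. Preparation A then yields D − L(A) − M(A) with NADPH and D − L(A) without it. Subtracting leaves M(A), so:

Percent depleted = 100 × (parent without NADPH − parent with NADPH) / D.

Now borrow B's control, which yields D − L(B). The subtraction gives M(A) + L(A) − L(B). If B loses less, turnover appears even when M(A) is zero. If B loses more, real metabolism is hidden.

This extra term can be large. For 100 µM tamoxifen, human liver microsomes lose roughly half without NADPH, tens of percentage points more than Chinese hamster ovary microsomes, even in glass at equal protein. The algebra holds whatever the cause. Matched controls are used in practice, though an experimental comparison with shared ones is lacking.

Without measuring both losses, M(A) cannot be separated from the extra term, even provisionally. Give each preparation its own control unless the difference in loss and the scatter are both shown to be small beside the depletion sought.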